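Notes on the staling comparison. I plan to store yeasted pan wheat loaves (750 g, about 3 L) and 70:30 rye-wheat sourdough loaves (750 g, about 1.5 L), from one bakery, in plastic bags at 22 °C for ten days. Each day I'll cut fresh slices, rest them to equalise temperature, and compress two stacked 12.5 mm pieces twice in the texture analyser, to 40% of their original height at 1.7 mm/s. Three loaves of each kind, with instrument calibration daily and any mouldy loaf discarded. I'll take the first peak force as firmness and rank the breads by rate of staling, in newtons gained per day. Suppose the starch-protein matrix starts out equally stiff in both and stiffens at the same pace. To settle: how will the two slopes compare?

Let's start with what sits under the probe. The wheat loaf is about 0.25 g/mL and the rye about 0.5. Taking the moist matrix as roughly 1.25 g/mL, we have about 20% solid in the wheat and 40% in the rye.

Our first risk is that force depends on how much material carries the load. Foam stiffness scales roughly with density squared, so identical matrix makes the rye about four times firmer. That factor also multiplies every daily increase, so taking a slope doesn't remove it.

Next, we can run out of air. We squeeze 25 mm down to 10 mm in about nine seconds. The wheat contains roughly 5 mm of solid, so it finishes half air, with its cells still mostly buckling. The rye contains roughly 10 mm, so essentially all its pore space is used up. Its walls press together well before the stroke ends, and force climbs steeply as we squash nearly solid paste. Sideways spreading or cracking will relieve some of this, but is unlikely to cancel a fourfold difference. We could also overload a small load cell, falsely flattening the later readings.

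So we should expect a much steeper rye slope, roughly fourfold from density alone and probably more with compaction, although both matrices stale equally fast. Ranking by newtons per day would mislead us. We should instead measure the initial modulus at roughly 5–10% strain, divide by each loaf's day-zero value, and compare those relative increases, which should then match.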